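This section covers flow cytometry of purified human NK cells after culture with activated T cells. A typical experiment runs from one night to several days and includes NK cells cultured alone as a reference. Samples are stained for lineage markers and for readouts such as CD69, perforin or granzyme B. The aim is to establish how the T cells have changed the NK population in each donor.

Cells in a shared well make brief contacts, during which CD3 can move from T cells onto NK cells. NK cells may also become CD4-dim. Excluding CD3 can lose from around one in twenty to four in ten, and excluding CD4 may lose most by day three. Identify NK cells with a dye applied beforehand.

1. Measure NK purity, because contaminating T cells will take up dye as well.
2. Before mixing, incubate the NK cells in 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash thoroughly. This essential step records their identity ahead of any contact. Reduce the concentration if viability or spillover is troublesome.
3. Supply NK-only and mixed wells from one labelled batch so that they are comparable. Plate unlabelled NK cells to detect dye effects and unlabelled T cells to show background.
4. Collect cells with EDTA and pipetting to break up conjugates.
5. Stain for viability, CD56, CD3, CD4 and the readouts. Avoid FITC antibodies, because CFSE occupies that channel.
6. Gate live singlets, then draw the CFSE boundary between labelled and unlabelled cells. Use the positive population as every denominator. Confirm CD56 and retain CD3-positive and CD4-dim cells, since these probably include the responders.
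7. Verify that T-only wells leave this gate nearly empty. In longer cultures, ensure that division has not diluted the dye into the background.
8. Examine labelled CD3-positive events. Genuine NK cells show single-cell scatter, NK markers and far less CD4 than CD4 T cells. Full T cell brightness with greater pulse width points to conjugates.
9. Report each donor's fraction f that conventional gating would exclude. That gate's error is f × [P(retained) − P(excluded)], where P is the percentage positive for the readout.

Perforin and granzyme B may decline moderately even as killing improves. Support for this procedure is limited to a few donors and bead-activated CD4 T cells. Only CD3 transfer has been imaged, and the activation bias is inferred, so use step 9 to check your system, particularly overnight. Ordinary gating remains appropriate without activated T cell contact.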